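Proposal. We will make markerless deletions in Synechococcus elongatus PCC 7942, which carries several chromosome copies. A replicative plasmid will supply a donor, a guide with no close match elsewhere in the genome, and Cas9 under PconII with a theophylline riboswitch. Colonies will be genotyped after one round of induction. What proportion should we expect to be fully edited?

Review. Off-target cutting is the customary objection, but your guide's uniqueness largely answers it.

I would look instead at the pairing of restrained expression with multiple targets per cell. Whatever makes an inducible system safe at rest may also cap it below the level needed for work. In Synechocystis PCC 6803, PconII designs edit poorly, probably because Cas9 is too scarce for about twenty copies. Your host has fewer, so I can't offer a percentage, but I suspect unedited or mixed colonies that you might blame on the loci.

Please compare your design with the one that works in Synechocystis, a strong promoter behind which sits a tight switch: Ptrc, its 5′ UTR and constant region, then riboswitch B. Against a control lacking Cas9 expression, a good design should give plentiful uninduced transformants, heavy induced killing and edited survivors. For curing, try PnrsB driving LVA-tagged MazF, checking first that it responds to nickel in your host.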